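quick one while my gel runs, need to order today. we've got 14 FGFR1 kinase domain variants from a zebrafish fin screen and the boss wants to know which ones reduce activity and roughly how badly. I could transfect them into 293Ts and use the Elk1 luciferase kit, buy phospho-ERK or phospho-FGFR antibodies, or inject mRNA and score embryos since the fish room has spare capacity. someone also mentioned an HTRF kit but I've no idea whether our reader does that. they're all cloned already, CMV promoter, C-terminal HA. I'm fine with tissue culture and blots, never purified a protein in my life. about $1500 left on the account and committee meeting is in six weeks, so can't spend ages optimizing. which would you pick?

I'd transfect 293Ts and blot for phospho-FGFR and HA. Overexpressed FGFR1 autophosphorylates without ligand, and the HA signal separates weak kinases from poorly expressed ones. Order anti-phospho-FGFR Tyr653/654 (check the epitope matches if your clones are zebrafish), plus anti-HA and phospho/total ERK if needed. That should fit your budget and take three to four weeks.

- Include wild type, empty vector and a kinase-dead control (K514R in human numbering), or wild type treated with an FGFR inhibitor.
- Pilot wild type at 25, 100 and 400 ng per 12-well, topped up with empty vector. Use the lowest clear dose, since excess receptor hides partial defects.
- At 24 hours, serum-starve for four hours and lyse with phosphatase inhibitors, including vanadate. Block in BSA.
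- Run three independent transfections, with a wild-type lysate dilution series on each gel. Report phospho/HA relative to wild type as near normal, reduced or dead.

Probe the same lysates for phospho-ERK to catch variants that autophosphorylate but signal poorly. If fish variants all express badly, try 30 C.

Elk1 luciferase is useful for finer ranking later, but it saturates and still needs the HA blot. Save embryos for confirming two or three interesting variants, and skip HTRF.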